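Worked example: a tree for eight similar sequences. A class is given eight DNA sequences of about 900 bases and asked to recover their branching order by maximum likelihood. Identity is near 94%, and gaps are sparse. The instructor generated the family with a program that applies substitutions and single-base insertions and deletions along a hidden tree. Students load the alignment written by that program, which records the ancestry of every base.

Most people would first try a likelihood that models indels, so that the gaps contribute evidence, and here that is correct. The choice becomes doubtful when an aligner such as ClustalW has merged unrelated bases into columns, which can erase the topological benefit even at high identity. These columns come directly from the generating program, so their homology is exact. The single-base events also suit a model that treats columns independently. Load the file as supplied, enable the indel model, search for the best tree, and assess support as usual.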